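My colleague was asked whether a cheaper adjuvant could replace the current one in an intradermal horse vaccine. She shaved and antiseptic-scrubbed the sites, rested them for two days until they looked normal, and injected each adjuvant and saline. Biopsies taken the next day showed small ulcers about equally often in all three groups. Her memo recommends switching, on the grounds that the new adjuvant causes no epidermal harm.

The saline sites are ulcerated too. Razor and antiseptic preparation can leave microscopic ulcers and dermatitis in horses days after the surface seems fine, and this background could conceal a harsher adjuvant. The memo should therefore say that epidermal safety remains unresolved. Before recommending a switch, she should rerun the comparison on gently clipped skin, delaying the shave until the moment of biopsy, and add prepared but uninjected sites and untouched sites. Since this gentler routine is unproven, a few preliminary biopsies should confirm that it leaves the control epidermis intact.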